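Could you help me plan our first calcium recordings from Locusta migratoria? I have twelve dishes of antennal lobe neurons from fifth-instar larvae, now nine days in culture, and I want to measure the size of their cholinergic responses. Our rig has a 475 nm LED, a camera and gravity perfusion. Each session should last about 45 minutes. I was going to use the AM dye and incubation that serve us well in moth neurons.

The signal in these recordings arises when an AM ester enters a cell, is cleaved by esterases and stays in the cytosol to bind calcium. Cultured locust neurons rapidly move several common indicators into compartments or out of the cell, so your moth recipe may leave little usable signal. Settle the dye first.

1. Start with Cal-520 AM, which works in cultures like yours. Rinse for 10 minutes in L15 plus 10 mM HEPES at pH 7.3. Incubate with 8 µM dye in that medium at 30 °C for 90 minutes.

2. Run a 45-minute pilot, including the moth dye if you hope to keep it. The reported failures are qualitative and come from one laboratory, so yours deserves a test. You want an even, lasting glow. Spots suggest sequestration, and dimming outside the illuminated area suggests extrusion.

3. Challenge some pilot dishes early and others late with 5 µM calcimycin. This ionophore raises calcium without receptors, so a poor response points to the indicator. If late responses are smaller, change the loading or record for less time. Proceed only once this check passes.

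4. Perfuse throughout and keep the LED dim. Take 500 ms exposures every 2 seconds with 4 × 4 binning.

5. Collect 10 minutes of baseline to reveal spontaneous transients. Give 10 µM carbachol for 1 minute, wash for 9 minutes and repeat. Carbachol resists the acetylcholinesterase on most of these cells. Confirm that repeats match and return to baseline, then finish with calcimycin.

6. Subtract background from every frame and compute ΔF/F = (F − F₀)/F₀, with F₀ the pretreatment baseline. Report 100 × (peak ΔF/F − prestimulus ΔF/F)/(calcimycin peak ΔF/F). Inspect cells above about 110% for damage, without automatically dropping them if you later study potentiation.

Should bulk loading still fail, inject the dye intracellularly.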